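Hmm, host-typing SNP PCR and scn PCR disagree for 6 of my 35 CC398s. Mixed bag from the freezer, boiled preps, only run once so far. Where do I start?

Start by restreaking the six and repeating both PCRs on the same fresh prep from a single colony. Some disagreement may well survive, because the SNPs report ancestry while scn sits on a phage that comes and goes.

The direction of each mismatch is your best clue:

1. Human SNP type with no scn is most likely a failed PCR, since boiled S. aureus lyses poorly and can be inhibitory. Try the template neat and at 1:10, and use lysostaphin plus a column if your control target is weak. A clean, repeatable negative suggests that the phage is absent.
2. Livestock SNP type with scn may well be real, as livestock strains sometimes reacquire the phage. A faint band points more towards carryover.
3. Ambiguous SNP calls or changing results suggest a mixed stock or a mislabelled tube. Test three to five colonies separately and reconfirm CC398.

Include known human and livestock controls, a water blank, and nuc or spa to show that each prep amplifies. Add tet(M) too, which usually tracks the classic livestock clade, and sak or chp as supporting evidence for the phage.

If the mismatches hold, report SNP type and scn separately. A "human" call only excludes the classic livestock clade, and China has a separate animal-adapted clade that types as human and often lacks scn. If any such isolates have Chinese links, test for tet(L) as a clue and confirm on a tree with Chinese animal genomes. Sanger sequence any doubtful SNP amplicons, and save whole genome sequencing for isolates that remain unclear. Go easy on subculturing meanwhile, since passage can lose the phage.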